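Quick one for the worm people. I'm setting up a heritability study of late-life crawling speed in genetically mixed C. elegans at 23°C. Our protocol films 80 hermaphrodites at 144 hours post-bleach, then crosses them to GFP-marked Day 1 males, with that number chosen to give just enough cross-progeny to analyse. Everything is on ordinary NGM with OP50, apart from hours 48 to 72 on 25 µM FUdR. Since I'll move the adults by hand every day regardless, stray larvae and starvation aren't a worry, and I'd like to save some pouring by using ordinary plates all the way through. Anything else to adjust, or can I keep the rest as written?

Daily transfers do take care of larvae and food, so FUdR isn't needed to keep the filmed cohort identifiable. But a single pulse from 48 to 72 hours is an odd way to control progeny through 144 hours, and these animals have to breed afterwards. That makes me wonder what else the pulse is doing.

At 23°C, it falls around the start of adulthood, and the cross comes at roughly the fourth or fifth adult day. By then, untreated hermaphrodites will have laid most of their self-progeny, and their capacity to produce good oocytes will be declining. Young males replace the sperm but cannot reverse that ageing. The GFP marker identifies cross-progeny without making them any more plentiful.

FUdR inhibits DNA synthesis and interrupts germline proliferation just as reproduction gets going. A temporary interruption followed by three days of recovery could shift reproductive capacity later, helping those mothers produce offspring at 144 hours. It could also do lasting damage, in which case omitting it would improve the yield. I can't be sure of the direction, but I have no grounds to assume fertility stays the same, and moving worms by hand reproduces neither effect.

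That matters because 80 was chosen to give just enough offspring under a protocol that includes the pulse. Even a modest fall would leave the analysis short, and you would discover it only after all the filming. In a genetically mixed population, the mothers that still breed may also be those ageing most slowly, so additional failures could narrow the range of parental speeds and distort the heritability estimate. Simply filming more wouldn't remove that selection, while crossing earlier would let mating affect the crawling speed you want to measure.

A side-by-side fertility trial could settle the question, but it would take more work than pouring one day's worth of drug plates. Keep the 25 µM FUdR from 48 to 72 hours and run the rest as written.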